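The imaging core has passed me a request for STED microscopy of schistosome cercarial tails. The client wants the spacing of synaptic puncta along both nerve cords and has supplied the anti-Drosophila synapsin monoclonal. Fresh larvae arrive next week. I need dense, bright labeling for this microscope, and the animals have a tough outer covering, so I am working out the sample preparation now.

Most people would reach for Proteinase K to let more antibody in. That impairs synapsin labeling, probably by digesting the epitope, and I could mistake missing puncta for wide spacing.

I will skip protease entirely, fix in 4% formaldehyde for 2 hours, rinse, and permeabilize with 1% SDS in PBS for 20 minutes before rinsing, blocking and staining. Weak cords will not persuade me to add enzyme. The evidence is descriptive, so I will confirm that both tail cords label clearly in confocal mode before attempting STED measurements.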